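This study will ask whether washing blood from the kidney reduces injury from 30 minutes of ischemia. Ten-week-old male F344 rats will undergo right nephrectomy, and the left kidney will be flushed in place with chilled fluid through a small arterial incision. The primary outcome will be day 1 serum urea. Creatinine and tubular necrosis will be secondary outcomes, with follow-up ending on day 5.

The default flush will be histidine-tryptophan-ketoglutarate (HTK) solution at 4 °C, which produces a smaller early urea rise than saline. A simple comparison of cold saline with clamping would mislead: saline-flushed kidneys sustain worse, longer-lasting injury, to which the additional vessel surgery may contribute.

Because results differ between laboratories, we will check this locally. Rats will be randomized to sham, clamp-only, incision and repair without flushing, 4 °C saline or 4 °C HTK, with ischemia time and flush pressure matched where applicable.

Group size will be 16(s/d)² + 1 plus losses, where d and s are the pilot's day 1 difference and standard deviation. This gives about 80% power at a two-sided α of 0.05. Blood will be sampled at baseline and on days 1, 3 and 5, with necrosis scored blind on days 3 and 5.

Shams must remain normal, and clamp-only rats must be recovering by day 3. We will conclude that flushing protects only if a flushed group outperforms the unflushed group with identical surgery.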